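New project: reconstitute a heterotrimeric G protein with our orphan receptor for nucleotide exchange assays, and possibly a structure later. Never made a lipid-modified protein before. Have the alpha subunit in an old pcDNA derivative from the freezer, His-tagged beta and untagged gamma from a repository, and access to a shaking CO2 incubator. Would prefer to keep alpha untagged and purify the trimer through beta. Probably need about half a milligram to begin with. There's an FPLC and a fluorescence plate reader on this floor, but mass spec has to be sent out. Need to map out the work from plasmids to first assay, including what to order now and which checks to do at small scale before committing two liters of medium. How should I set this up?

Coexpress all three in Expi293 cells, which handle the lipidation. First sequence every plasmid from the promoter onward, checking alpha's subtype, its native N terminus and gamma's intact prenylation motif. As a precaution, remove cloning leftovers ahead of alpha's ATG, keeping its second codon, since they may shift initiation to an internal methionine and lose the lipidation sites. Confirm receptor coupling in cells if it's unknown.

Order cells, medium, transfection reagent, nickel resin, DDM, GDP, GTPγS, BODIPY-FL-GTPγS, subunit antibodies and a Superdex 200 column.

Test 30 mL cultures at 1:1:1 and 2:1:1 alpha:beta:gamma, harvesting at 48 hours. Solubilize membranes in 1% DDM, then purify by nickel and gel filtration in 0.03%, keeping 10 µM GDP and 1 mM magnesium throughout. Anion exchange removes excess beta-gamma. If alpha runs small or doubled, compare it with a construct starting at that methionine.

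Scale up from measured yield once you see membrane association, coelution and nucleotide binding. Send out intact mass to confirm lipidation and full-length alpha. Assay with and without receptor, including a known coupling pair. BODIPY suits Gi/o, while Gq usually needs GTP turnover instead.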